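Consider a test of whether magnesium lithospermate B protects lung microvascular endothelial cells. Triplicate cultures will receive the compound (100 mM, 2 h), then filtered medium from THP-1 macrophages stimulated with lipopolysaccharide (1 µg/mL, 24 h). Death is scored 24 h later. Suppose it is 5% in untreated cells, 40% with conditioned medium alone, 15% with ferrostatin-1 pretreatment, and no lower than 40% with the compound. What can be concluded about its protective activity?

The ferrostatin-1 result shows that much of the injury is preventable and is consistent with ferroptosis. My concern is whether the compound got a fair test. Pretreatment assays are designed around micromolar drugs that leave the medium essentially unchanged, so that any difference in death reflects their pharmacology.

Magnesium lithospermate B is a polyphenol salt of about 740 g/mol, so 100 mM means roughly 74 mg/mL. If that much dissolves, it brings about a hundred times the usual magnesium concentration and adds very roughly 100 to 200 mOsm to a medium of about 300. Its catechol groups also bind metals and can oxidise in medium to produce peroxide and quinones. Even a tiny fraction reacting could supply a damaging dose. Two hours of this is likely to injure endothelial cells, and washing would not undo it. Toxicity need only kill about a quarter of the cells to conceal a rescue as large as ferrostatin's, which is very plausible here. None of your groups would separate these effects.

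The concentration may be a slip for 100 µM. At that level the osmotic and magnesium loads are negligible, and toxicity large enough to erase a strong rescue is much less likely. A negative result would then reasonably suggest no protection at that dose and schedule, provided the compound alone left death near 5%.

As written, you cannot conclude that the compound lacks protective activity, because death of 40% or more could well reflect the overdose. Check the units and stock calculation, then test roughly 1 to 100 µM, with and without conditioned medium, alongside vehicle and ferrostatin-1. Judge protection only at concentrations that are harmless on their own.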